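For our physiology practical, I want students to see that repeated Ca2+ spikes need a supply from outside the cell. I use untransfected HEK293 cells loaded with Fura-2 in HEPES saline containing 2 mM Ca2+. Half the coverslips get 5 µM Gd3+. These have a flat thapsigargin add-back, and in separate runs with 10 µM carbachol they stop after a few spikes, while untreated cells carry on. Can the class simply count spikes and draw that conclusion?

Yes, have them count spikes and conclude that entry sustains the oscillations. Extra proof of block is needed when entry is suppressed with a dominant-negative ORAI pore mutant, which can flatten the add-back while apparently admitting enough Ca2+ to keep cells firing. You are using 5 µM Gd3+, the zero-entry reference against which such a mutant would be judged, and you already see rundown during carbachol stimulation.

Ask each group to record a baseline and then 15 minutes of carbachol on one treated and one untreated coverslip. Keep Gd3+ present throughout the treated run, and keep phosphate and bicarbonate out of the saline because they bind it. Students should use one spike threshold for both recordings, count spikes in successive five-minute windows and list any plateau cells separately. Pool the class data with one average per coverslip for each window.

In the discussion, explain that the early spikes use stored Ca2+. Some is pumped out of the cell with each spike, and without replacement the stores soon cannot support another.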